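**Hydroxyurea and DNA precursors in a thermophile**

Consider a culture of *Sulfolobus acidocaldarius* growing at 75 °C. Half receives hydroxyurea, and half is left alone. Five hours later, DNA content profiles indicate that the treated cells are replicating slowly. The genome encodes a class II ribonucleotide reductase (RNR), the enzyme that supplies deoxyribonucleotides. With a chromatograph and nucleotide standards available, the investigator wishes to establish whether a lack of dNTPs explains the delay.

The customary approach is to measure dNTPs per unit of biomass and attribute any decline to RNR inhibition. Its flaw is that dead cells remain in the biomass after losing their nucleotides. If half the harvested cells have emptied, the measured pool halves even when the others are unchanged.

A sounder analysis starts from the balance between synthesis, incorporation and breakdown. Hydroxyurea depletes pools in cells that depend on a sensitive class I RNR, but it may leave a class II enzyme working. When forks slow and that enzyme continues, unused precursors collect. In *Sulfolobus*, anticipate roughly two to three times as much dATP, dGTP and dTTP relative to NTPs, with dCTP reduced by as much as half.

To test this, sample a range of concentrations and exposures, including the weakest that delays replication. Determine viability, intact cell number and DNA content for each. Collect equal numbers of cells, about 3 × 10¹⁰, by filtration into ice-cold 10% trichloroacetic acid containing 15 mM MgCl₂. Measure the four dNTPs and four NTPs together.

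The decisive choice is the denominator. Where summed NTPs are proportional to intact cell number across treatments, they correct for emptied cells, and each dNTP can be expressed as:

R = (dNTP/ΣNTP in treated cells) ÷ (dNTP/ΣNTP in untreated cells).

Where that proportionality fails, use amounts per intact cell. An expanding NTP pool depresses R and imitates starvation, while a shrinking one inflates it.

Gains in most dNTPs weigh against a general shortage, and pronounced losses in several favor one. A modest loss of dCTP alone may influence fork speed without demonstrating RNR inhibition. Present absolute amounts as well, and note any enrichment of early S phase cells, which can alter population averages.

These expectations rest on few measurements, reports vary, and reduced consumption remains an inferred cause. Establish the response of all four dNTPs in replicate cultures of your own strain.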